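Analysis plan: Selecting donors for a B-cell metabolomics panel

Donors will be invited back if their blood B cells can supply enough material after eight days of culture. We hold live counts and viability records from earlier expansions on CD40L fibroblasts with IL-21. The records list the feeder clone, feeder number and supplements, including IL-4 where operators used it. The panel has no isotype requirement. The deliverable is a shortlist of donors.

We will rank donors on IL-4-free cultures with comparable feeders, and production will use IL-21 alone. Pooled rankings could reject good donors, because even 1 ng/mL IL-4 can lower survival and yield, particularly with high CD40L.

Since feeder stocks differ, we will check this locally by fitting log fold expansion against donor, feeder number, IL-4 presence, CD40L level and the IL-4 × CD40L interaction. A negative interaction would indicate that stronger feeders worsen the effect of IL-4. Donors cultured only with IL-4 will be retested without it before anyone is excluded.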